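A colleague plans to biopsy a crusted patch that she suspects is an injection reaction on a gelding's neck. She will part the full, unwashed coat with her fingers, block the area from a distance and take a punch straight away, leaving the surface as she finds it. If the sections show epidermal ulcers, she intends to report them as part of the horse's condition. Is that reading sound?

Yes. Ulcers in an equine biopsy become hard to interpret when the site has been shaved and scrubbed with antiseptic, because that combination ulcerates healthy skin microscopically, even without an injection. A specimen taken that way needs identically prepared control skin before anyone blames an injected product. Her punch, however, will go through skin that has met neither razor nor scrub, so there is no preparation injury to account for. She should take the biopsy as planned and report any ulcers as real lesions.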